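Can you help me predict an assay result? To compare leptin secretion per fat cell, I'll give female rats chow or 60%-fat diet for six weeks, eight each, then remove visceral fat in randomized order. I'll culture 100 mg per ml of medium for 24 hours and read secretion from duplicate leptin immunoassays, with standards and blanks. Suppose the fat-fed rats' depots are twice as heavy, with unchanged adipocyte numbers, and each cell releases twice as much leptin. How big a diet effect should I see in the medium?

You should see essentially no diet effect, with a leptin ratio near 1 between the two media.

A depot that is twice as heavy with the same number of adipocytes has cells of roughly twice the mass. Your 100 mg of tissue from fat-fed rats therefore contains about half as many adipocytes, and half as many cells releasing twice as much each gives the same concentration. Matching tissue weight cancels the very effect you want to measure.

To recover it, estimate adipocytes per 100 mg from cell size and lipid content in a parallel piece, then express secretion per cell. DNA is a poorer denominator because stromal and immune cells contribute to it.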